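In differentiated SH-SY5Y neuroblastoma cells given the same hydrogen peroxide dose, the antioxidant carnosic acid protects clearly in Neurobasal-based medium but scores negative in the usual DMEM with 1% serum. A DMEM-only screen in these cells would therefore discard it. N-acetylcysteine protects in both media, so this positive control does not rule out a missed protectant.

Peroxide also causes about twice the viability loss in Neurobasal. DMEM may mask protection, or its milder injury may leave too little room to detect rescue. Which ingredient matters is unknown.

Before dropping a compound, run this check:

1. Differentiate cells with 10 µM retinoic acid for six days.
2. One day before treatment, move half into serum-free Neurobasal-A with 0.4% antioxidant-free B27, and half into high-glucose DMEM with 1% fetal bovine serum. Include antibiotics in both.
3. Apply a short peroxide series around 500 µM (375 µM for undifferentiated cells) for 24 hours, together with vehicle, your compound, 5 µM carnosic acid or 1 mM N-acetylcysteine. Include vehicle-only, compound-only and cell-free controls in both media. Either medium can miss compound toxicity that the other reveals.
4. Measure both viability (WST-1) and membrane damage (LDH release). Within each medium, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle without peroxide − peroxide alone). Compare the media directly at matched injury, with confidence intervals.

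Keep your compound if it protects in either medium. If carnosic acid still protects more in Neurobasal at matched injury, retest DMEM negatives there. If stronger injury reveals similar protection in DMEM, keep DMEM and raise the peroxide dose. If it protects equally at every dose, keep your protocol. If it fails in both media, check its stock and the injury level before trusting negatives.

In undifferentiated cells, WST-1 likewise detects carnosic acid protection only in Neurobasal, but LDH detects it in both media. Edaravone and ebselen fail in both media and both cell states, although they give some protection against peroxide in primary mouse neurons. The medium's effect on protection isn't established for other compounds, related oxidants such as 6-hydroxydopamine, or similar lines such as PC12 and HT-22, so compare media before trusting negatives there.

DMEM is enough for confirming protection by N-acetylcysteine or any compound that already protects clearly in it. For a DMEM-only negative, report "no protection detected in this medium at this injury level," and run the check before discarding the compound.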